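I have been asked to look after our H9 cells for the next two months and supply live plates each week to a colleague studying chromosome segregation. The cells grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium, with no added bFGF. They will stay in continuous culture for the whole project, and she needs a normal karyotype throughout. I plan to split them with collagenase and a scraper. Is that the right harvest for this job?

These feeders and this medium would make me change the harvest if I were filling cryovials. In such cultures, scraped collagenase clumps give fewer colonies after thawing than Accutase single cells do. But her cells go straight from plate to plate, so there is no thaw at which to lose colonies.

What she needs is genetic stability, and repeated passaging as single cells is linked to selection of abnormal clones. That favors the ordinary routine. I will split the cultures as collagenase clumps, as planned, and keep up our regular karyotype checks.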